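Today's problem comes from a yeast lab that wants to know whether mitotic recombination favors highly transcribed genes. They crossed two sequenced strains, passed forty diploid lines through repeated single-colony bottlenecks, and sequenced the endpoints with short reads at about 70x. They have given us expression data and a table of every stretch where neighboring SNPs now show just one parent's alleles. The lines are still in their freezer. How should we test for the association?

Most people would overlap the whole table with the expression data. But that treats each row as recombination, and rows resting on two or three SNPs may be diploid genotyping errors. Neighboring markers share reads, so they can be wrong together, even at this depth with unique mapping and indel realignment. Since true events are rare, your enrichment test could end up describing where genotyping fails.

So first keep only runs of ten or more SNPs, counted before merging, and check depth for deletions. Next, thaw several lines, sporulate them, and sequence all four spores of a tetrad from each. Real homozygosity segregates 4:0. If you see 2:2, or occasionally 3:1, the diploid still had both alleles. For each SNP count, divide contradicted tracts by tested tracts, and move your cutoff to the lowest count from which contradictions stay absent. This matters because ten rests on limited evidence.

Now test the association, and repeat it at neighboring cutoffs. Remember that your answer says little about short conversions unless you confirm them independently.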